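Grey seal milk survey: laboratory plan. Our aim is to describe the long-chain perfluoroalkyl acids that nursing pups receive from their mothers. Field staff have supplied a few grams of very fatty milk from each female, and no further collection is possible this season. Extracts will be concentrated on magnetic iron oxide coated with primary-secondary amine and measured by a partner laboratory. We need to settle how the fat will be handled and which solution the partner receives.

Fat will be removed before the extract meets the particles, by centrifuging, chilling the supernatant at −20 °C for an hour, and filtering. We will not degrease loaded particles with acetone. That borrows from weak anion-exchange cartridge practice, and on this sorbent it would probably carry away most of the PFAS, leaving little for ammoniated methanol to recover.

We will dilute 1 mL of filtrate twentyfold with water, adjust it to pH 6, and vortex it with 20 mg of particles for ten minutes. After magnetic separation, a 30-second sonication in 2 mL of acetone will elute the analytes. The partner will receive this eluate in polypropylene tubes free of PTFE.

The procedure has support from only one laboratory, and seal milk is far fattier than dairy milk. We will first test blanks and spiked and unspiked pooled seal milk, adding labelled standards to every fraction after elution to expose losses. Fraction recovery will be 100 × (found − unspiked) / added, corrected for aliquot size. Individual samples will wait until the final procedure gives corrected recoveries of 70–120% and relative standard deviations under 20%.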